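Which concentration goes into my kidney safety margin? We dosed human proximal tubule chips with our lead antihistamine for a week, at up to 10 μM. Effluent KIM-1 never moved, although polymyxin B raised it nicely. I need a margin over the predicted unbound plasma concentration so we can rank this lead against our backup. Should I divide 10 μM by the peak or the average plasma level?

Effluent KIM-1 can remain at baseline at ten times a concentration that already kills tubule cells, so you don't have a numerator yet. Release requires expression and shedding, and polymyxin B triggering those says little about your antihistamine. Your margin could be overstated tenfold or more. Few compounds are known to behave this way, and yours may be fine, but check before ranking.

For both candidates, repeat the full exposure with controls and stain the chips at every dose using calcein AM, ethidium homodimer-1 and Hoechst 33342. Score three or more random regions per tubule. Each chip contributes one viability value, 100 × (nuclei − dead cells) / nuclei. A two-day plate assay could miss the injury.

Next, run LC–MS/MS for parent and metabolites on inlet medium, effluent and lysates, including a cell-free chip to estimate losses. The cells may have received much less than 10 μM.

Use the highest confirmed exposure without detectable injury as your numerator, preferably across several donors. Dividing by the unbound peak is the more conservative choice, though the margin remains an in vitro estimate.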